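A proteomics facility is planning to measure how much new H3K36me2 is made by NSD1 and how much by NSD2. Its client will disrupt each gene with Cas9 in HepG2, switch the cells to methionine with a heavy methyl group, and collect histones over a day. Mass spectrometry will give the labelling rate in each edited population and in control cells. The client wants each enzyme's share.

To a first approximation, the labelling rate is a sum over enzymes:

Rate = k1 × [NSD1] + k2 × [NSD2] + other contributions.

Here each k is activity per unit of enzyme. Removing a fraction f of NSD1 lowers the rate by f × k1 × [NSD1]. When [NSD1] is near zero, even perfect editing removes almost nothing. An unchanged rate would be mistaken for redundancy, and a change caused by stray editing or noise would be mistaken for NSD1's share.

HepG2 probably lies at this limit, since its NSD1 transcript amounts to roughly 1% of TBP at most. Neither broad expression elsewhere nor published HepG2 phenotypes establish the amount in the client's flask.

So measure that amount before booking instrument time. Assay both enzymes by RT-qPCR, including reactions without reverse transcriptase, and blot them beside an expressing line. Scarce RNA does not exclude protein, so a correctly sized band lost on depletion justifies keeping NSD1. Otherwise, give its runs to NSD2, provided that passes, and compare the two enzymes in cells that make both.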